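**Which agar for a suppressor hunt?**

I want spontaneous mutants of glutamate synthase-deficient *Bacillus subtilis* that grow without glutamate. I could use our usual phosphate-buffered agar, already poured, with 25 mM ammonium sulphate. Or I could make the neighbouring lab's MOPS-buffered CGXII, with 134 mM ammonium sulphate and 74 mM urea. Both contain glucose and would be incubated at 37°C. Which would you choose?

**Best answer**

These media differ in how hard they drive the process you're selecting for. A system that responds poorly may do nothing measurable at a level that is ample for a good responder. Modest pressure gradients, for example, inhibit contractions in short pieces of rat lymph vessel but seldom in healthy long ones, probably because too little flow gets through.

Your poor responder is a makeshift pathway that captures ammonium by running aspartase backwards. The usual agar feeds the native pathway well, but probably undersupplies this one. You would get no colonies and might decide that the necessary mutations are too rare.

Make the CGXII. Recovering this bypass depends on substrate well above the standard level: suppressors come readily at 134 mM ammonium sulphate, and better still with the urea. Spread about 10⁷ washed cells per plate, incubate for at least eight days, and collect both early and late colonies. Use the plates you've already poured as the low-ammonium comparison.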